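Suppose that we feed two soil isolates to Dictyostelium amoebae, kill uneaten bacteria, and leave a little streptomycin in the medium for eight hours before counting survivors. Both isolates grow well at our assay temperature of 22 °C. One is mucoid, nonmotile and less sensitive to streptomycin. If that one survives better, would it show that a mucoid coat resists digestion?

The cool incubation might raise eyebrows, but both isolates are comfortable there.

Consider instead that your host will spend hours drinking the liquid that suppresses escapees. An inhibitor taken up that way probably meets the engulfed organisms too, and sorts them by their tolerance of it. Streptomycin would favour your mucoid isolate, so its coat could get credit for an advantage that vanishes without the drug. This is only a suspicion in amoebae, but in macrophages even a barely lethal aminoglycoside dose can lower intracellular counts and separate species that otherwise fare alike.

Limit the kill to one or two hours at a dose verified against both isolates, wash three times, count a baseline, and continue without antibiotics. Track regrowth by plating supernatants early, midway and at eight hours. A real survival advantage should persist in drug-free wells with few outside bacteria. Establish that before testing the coat with a matched nonmucoid strain.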